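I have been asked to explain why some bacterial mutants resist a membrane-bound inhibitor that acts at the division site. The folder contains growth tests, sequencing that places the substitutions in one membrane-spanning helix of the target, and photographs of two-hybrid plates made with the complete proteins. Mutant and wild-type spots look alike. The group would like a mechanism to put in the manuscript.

A full-length two-hybrid signal can stay visibly the same even when recruitment in the native cell has gone. The evidence for this is narrow and the cause unsettled, but it means I need to look at cells before writing "hyperactive" or "tolerant".

My priority is to put each allele at the native locus, so that no wild-type target remains, and count the share of independently marked rings that contain fluorescent inhibitor. Empty rings will count only if the fusion is intact and equally abundant.

Then I'll use truncations and swaps to seek a stable piece that localizes alone, even if it inhibits nothing. If one exists, I'll repeat the plates with it beside the complete protein and confirm by replicated co-immunoprecipitation in the native organism. I also want depletion controls showing that localization depends specifically on this target, and inhibitor interface mutants that lose both localization and activity.

Empty rings, weaker fragment binding and normal length without inhibitor would let me write "impaired recruitment". Occupied rings or short cells would send me towards tolerance or activation.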